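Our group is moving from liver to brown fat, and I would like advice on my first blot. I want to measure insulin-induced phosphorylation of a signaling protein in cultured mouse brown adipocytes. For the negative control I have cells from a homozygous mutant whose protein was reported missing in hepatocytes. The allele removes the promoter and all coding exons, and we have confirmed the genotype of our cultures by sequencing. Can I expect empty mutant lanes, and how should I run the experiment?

Yes, expect empty lanes and use these cells as planned. A published blank becomes unreliable in a new cell type when the mutation merely weakens a splice site. The coding exons then survive, and different cells may assemble enough usable message to give a band. Your allele removes all of those exons, so no change in splicing can restore the protein. You already have the kind of deletion against which a splice mutant would be tested, and you need no additional line.

1. Differentiate wild-type and mutant adipocytes together, and check that they have matured to a similar degree.

2. Serum-starve both, then treat matched wells with vehicle or insulin at your usual dose and time.

3. Lyse directly in denaturing buffer to preserve phosphorylation, and avoid carrying the fat layer into your samples.

4. Load equal amounts of the four samples next to one another on each of two gels. Probe one membrane for the phosphorylated protein and the other for total protein, so that neither antibody can obstruct the other.

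5. Identify the specific band as the one at the expected size that appears in wild type and is missing from the mutant. With cultures of confirmed genotype, a band in the mutant points to cross-reactivity or sample carryover. Antibodies to phosphorylated sites sometimes recognize related proteins, so inspect the insulin-treated mutant lane in particular.

6. Using unsaturated exposures, normalize each specific band to the loading signal on its own membrane. Divide phosphorylated by total protein for each wild-type sample, then divide the insulin value by the vehicle value to obtain the fold response.

Repeat with independent cell preparations to judge how reproducible the response is. There is no residual fraction to estimate for this mutant, and the move from hepatocytes to adipocytes gives you no reason to delay.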